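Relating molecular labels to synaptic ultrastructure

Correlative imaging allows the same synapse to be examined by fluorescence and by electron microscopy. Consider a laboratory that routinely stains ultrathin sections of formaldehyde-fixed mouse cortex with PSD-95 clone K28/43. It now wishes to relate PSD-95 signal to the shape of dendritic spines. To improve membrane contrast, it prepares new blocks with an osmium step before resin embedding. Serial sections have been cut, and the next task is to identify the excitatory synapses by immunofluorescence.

A change in processing requires choosing the clone afresh. One might expect a trusted antibody merely to grow dimmer, but after osmium K28/43 gives dense nonspecific labeling. Such failures can be almost complete and yet spare other clones from the same immunization. For osmicated tissue, the candidates are K28/38, K28/74, K28/86 and K28/91.

Try these before altering the preparation, because weaker fixation can compromise other targets and removing resin damages ultrastructure. Titrate each on serial 70 nm sections of the new blocks, using several animals. Co-label with synapsin and an independent PSD-95 antibody. Genuine puncta generally occupy at least two sections, face presynaptic labeling and avoid nuclei.

With synapses defined by the reference marker, rank the candidates on two measures. Sensitivity is the number of synapses detected per unit volume. Specificity is the number detected divided by all of the candidate's puncta.

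Tissue history deserves the same attention. Limited, qualitative evidence indicates that K28/43 also fails in embedded autopsy cortex, where K28/77 is the first clone to test on the donors' own sections.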